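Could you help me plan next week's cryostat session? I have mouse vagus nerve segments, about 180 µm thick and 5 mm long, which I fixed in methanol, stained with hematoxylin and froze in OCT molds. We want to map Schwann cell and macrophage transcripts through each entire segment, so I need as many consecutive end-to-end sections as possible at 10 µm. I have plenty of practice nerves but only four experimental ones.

The most useful thing you can do is move each nerve onto an OCT surface that your blade has already cut. A nerve can freeze sloping or arched in its mold, and lining up the block face or adding OCT on top leaves it that way.

To estimate the full-length yield, subtract length times the tangent of the tilt from the diameter, and divide by section thickness. You would get about 18 sections from a level nerve, nine at 1° and essentially none at 2°.

Try this sequence on practice tissue, since the handling may need adjusting.

1. Freeze plain OCT on a chuck and cut until you have an unbroken flat area larger than the nerve.
2. Lock the head angle and mark the chuck's rotation. Changing either loses your plane.
3. Follow the stain to dig out the nerve, keeping it cold. Remove all the old OCT you can, since a lump underneath will raise one end.
4. Set the nerve down so that it touches everywhere. If it arches, soften it just enough to settle.
5. Apply a little chilled OCT and freeze straight away, without melting the bed.
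6. Retract the head, return the chuck to its mark and wait for the temperature to stabilize.
7. Advance at 10 µm and save everything from the first hint of tissue. Sections can share a capture area, but overlapping OCT can keep them from attaching.

You should see both ends within a few cuts of each other. A patch that migrates along the nerve means it slopes, and disconnected patches suggest an arch.

Support for the benefit is mostly qualitative, and I can't promise that RNA in nerve is unaffected. Before touching your four samples, compare RNA integrity numbers from moved and unmoved practice nerves, pooling sections from two or three per extraction.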